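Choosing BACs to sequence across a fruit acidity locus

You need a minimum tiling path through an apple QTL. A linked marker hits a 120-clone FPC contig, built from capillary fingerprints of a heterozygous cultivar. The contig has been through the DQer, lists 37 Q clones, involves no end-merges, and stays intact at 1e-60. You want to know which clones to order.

Anchor clones along the contig before ordering. Its questionable (Q) fraction is 37/120, or 31%, and roughly 20% or more warns of chimerism. False joins with strong band sharing can survive both DQing and stricter rebuilding, so your path could leave the locus.

Align repeat-masked BAC ends to the reference. If two chromosomes each anchor at least two clones, split accordingly and tile the QTL piece. Check for distant clusters too. Never split on Q fraction alone. Labs report mixed results, so test a few random low-Q contigs for comparison.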